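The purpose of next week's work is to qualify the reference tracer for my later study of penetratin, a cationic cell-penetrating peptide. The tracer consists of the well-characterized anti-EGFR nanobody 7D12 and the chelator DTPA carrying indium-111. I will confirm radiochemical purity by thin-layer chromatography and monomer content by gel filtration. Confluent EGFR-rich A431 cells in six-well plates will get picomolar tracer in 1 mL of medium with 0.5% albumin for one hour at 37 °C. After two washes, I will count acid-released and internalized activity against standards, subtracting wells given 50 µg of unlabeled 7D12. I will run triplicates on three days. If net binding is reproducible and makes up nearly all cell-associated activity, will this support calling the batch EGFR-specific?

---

The claim rests on unlabeled 7D12 blocking the tracer, so is there enough to hold the receptors for the whole hour? Fifty micrograms of a roughly 15 kDa nanobody in 1 mL is about 3 µM. A confluent well holds perhaps two million A431 cells with around two million receptors each, equivalent to about 7 nM. The competitor thus exceeds the receptors several hundredfold and sits far above its nanomolar dissociation constant. Receptors that recycle or newly reach the surface will meet the same excess.

Could the cells deplete the picomolar tracer? With that many receptors, they could bind a sizable share. This would complicate an affinity measurement, but does it undermine specificity? Blocked wells would retain more free tracer and so slightly overestimate nonspecific uptake, making the subtraction conservative.

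At 37 °C, the cells will also internalize some tracer and begin degrading it. Would I lose that signal? Both acid-released and internalized activity are counted, and indium chelate metabolites tend to remain inside cells, so movement between those pools preserves the total. Some surface tracer may dissociate during the two washes, but that would reduce net binding rather than create it.

What if indium leaves the DTPA? The complex is stable enough for an hour in albumin-containing medium, and chromatography checks for free indium at the outset. More decisively, unlabeled nanobody would not be expected to block uptake of free or albumin-bound metal. Such activity would appear in both sets of wells and lower the specific fraction, as would ordinary sticking to plastic. Nor should the competitor suppress that sticking merely by adding protein, since albumin already outweighs it a hundredfold. Because 7D12 has a well-established target, competition points to EGFR.

Reproducible net binding that accounts for nearly all cell-associated activity will support calling this batch EGFR-specific. I am confident of that reading and would run next week's qualification as described.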